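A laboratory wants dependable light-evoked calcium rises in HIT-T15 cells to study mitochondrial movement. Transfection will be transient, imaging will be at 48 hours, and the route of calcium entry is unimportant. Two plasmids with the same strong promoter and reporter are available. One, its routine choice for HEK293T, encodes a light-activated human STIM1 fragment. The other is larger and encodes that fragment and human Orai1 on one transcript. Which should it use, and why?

Model answer: The plasmids differ in whether an activator must find its target among the host's own proteins. Transient transfection spreads expression over a wide range. If only the activator is delivered, its ratio to the target varies just as widely, and success in one host says little about another with a different supply. Delivering both makes their amounts rise together.

With the smaller plasmid, a strong promoter loads many cells with STIM1 fragment while Orai stays at its native level. General reasoning suggests diminishing returns, but in HIT-T15 the response actually declines. The most conspicuous cells would tend to receive the weakest calcium stimulus, and unchanged mitochondrial movement could be misread as insensitivity to calcium.

The larger plasmid is preferable. An actuator that relies on endogenous Orai can respond less at higher expression despite working almost uniformly in HEK293T, whereas co-expressing the matching channel makes responses largely independent of expression. Partner imbalance is probably the cause, though how it acts is untested. Added channels are acceptable because native Orai isn't under study.

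The laboratory should use a modest dose and first compare both plasmids across the full reporter range, retaining nonresponders. It should plot resting calcium and the baseline-normalized rise at about 100 seconds against brightness, and proceed once bright cells with Orai1 respond well. A positive slope isn't required.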